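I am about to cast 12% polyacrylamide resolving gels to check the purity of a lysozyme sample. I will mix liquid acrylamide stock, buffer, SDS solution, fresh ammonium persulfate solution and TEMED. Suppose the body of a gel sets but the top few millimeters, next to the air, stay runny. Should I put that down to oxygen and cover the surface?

Yes, cover it. Oxygen traps the growing radicals where it diffuses in, which explains a runny top above a firm gel.

Air can be the wrong suspect in iron–persulfate grafting of methyl acrylate onto dried, mercerized citrus cellulose, where a day of stirring the fiber in water makes the difference. Your ingredients are all dissolved, so there is nothing to soak.

Immediately after pouring, gently overlay the gel with water-saturated butanol. Leave it for 30–60 min, rinse off the overlay, and cast the stacking gel as usual.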